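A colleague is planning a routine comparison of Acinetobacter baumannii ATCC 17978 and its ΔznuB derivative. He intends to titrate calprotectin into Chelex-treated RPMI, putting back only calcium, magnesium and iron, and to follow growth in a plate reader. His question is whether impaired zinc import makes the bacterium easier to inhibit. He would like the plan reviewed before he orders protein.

The customary design keeps both manganese and zinc low, but in this medium that leaves the parent struggling alongside the mutant, even without calprotectin. He could therefore miss the mutant's added sensitivity, which appears once manganese is supplied.

Not every lab gets the same result, so I would ask for controls with no supplement of either metal, with 25 µM zinc, and with both metals. He should confirm that manganese pulls his strains apart and zinc removes the difference. I recommend proceeding with the main titration changed to 25 µM manganese, with zinc still omitted.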